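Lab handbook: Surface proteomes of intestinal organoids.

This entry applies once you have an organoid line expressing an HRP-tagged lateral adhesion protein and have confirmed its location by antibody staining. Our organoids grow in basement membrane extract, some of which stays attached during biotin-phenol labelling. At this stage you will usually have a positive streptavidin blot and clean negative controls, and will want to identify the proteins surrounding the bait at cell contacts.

1. Image bait and biotin through entire organoids, including attached gel, and measure the distance between peaks. The customary minute at 500 µM can label distant matrix most strongly, probably because surplus radicals outrun nearby targets. Omitting enzyme or substrate removes that signal too, so those controls cannot demonstrate proximity.
2. Lower the substrate through 500, 50, 40, 20 and 10 µM, always with 30 minutes of loading and one minute in 1 mM peroxide. This step matters most, because making fewer radicals keeps labelling local. A 15-second reaction is an alternative.
3. Score each cell as R = (lateral signal − background) / (matrix signal − background), since brightness alone rewards misplaced label.
4. Adopt a condition with high R, coincident peaks and repeatable signal. Confirm it by imaging before proteomics, because the suggested range rests on a little microscopy in one fly tissue.
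5. Redo the series for every new compartment or preparation, including fragmented organoids, because the right dose can shift severalfold.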